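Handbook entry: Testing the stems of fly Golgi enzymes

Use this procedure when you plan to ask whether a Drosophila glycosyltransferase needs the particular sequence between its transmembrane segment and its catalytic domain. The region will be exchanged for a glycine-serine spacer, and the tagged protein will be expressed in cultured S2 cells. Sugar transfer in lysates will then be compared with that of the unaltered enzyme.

1. Design at least two spacers, one with the native residue count and one with about half. This step matters most, since a single spacer can create a defect that gets blamed on missing sequence. In overexpressed human FUT8, the native count yields roughly half the normal activity per amount of enzyme, half the count yields full activity, and a minimal spacer yields almost none. Fly enzymes may differ, so regard half as the place to begin.

2. Use cells with the gene knocked out, and include wild type and empty vector. These remove endogenous activity and define the full and background signals.

3. Perform three independent transfections, so that one good or bad day cannot decide the ranking.

4. Measure activity in lysates. Cellular glycosylation alone can conceal a shortfall that a direct assay shows clearly.

5. Quantify the enzyme in each lysate, summing intact and clipped forms. Divide background-subtracted activity by that sum and express it relative to wild type. Otherwise, a scarce protein can pass for a slow one.

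6. Retain the native-count spacer if it approaches wild type. Failing that, adopt the shorter one if it is clearly superior. Such a difference implicates spacer choice in the deficit but does not reveal the mechanism.

7. If neither approaches wild type, build other lengths, a different type of spacer or partial deletions. Two poor designs are too few to establish that a sequence is essential.

8. Examine abundance, turnover, association and location separately if the project depends on them. A fully active replacement can still be impaired in all four.

9. Draw the conclusion from the most active replacement. When any design reproducibly attains the wild-type level, record that the native stem sequence is not required for activity under the conditions used.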